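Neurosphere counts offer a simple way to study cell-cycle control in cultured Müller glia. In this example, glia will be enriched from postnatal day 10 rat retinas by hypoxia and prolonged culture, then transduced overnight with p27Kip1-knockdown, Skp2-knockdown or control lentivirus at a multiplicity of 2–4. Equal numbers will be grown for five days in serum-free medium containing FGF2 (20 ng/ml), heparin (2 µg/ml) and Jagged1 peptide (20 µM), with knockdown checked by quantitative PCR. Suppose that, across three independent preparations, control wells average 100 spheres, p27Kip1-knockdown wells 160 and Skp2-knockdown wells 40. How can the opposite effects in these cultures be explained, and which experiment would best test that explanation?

Relative to control, p27Kip1 knockdown raises sphere formation by 60% and Skp2 knockdown lowers it by 60%. The two proteins have a known relationship that predicts these directions. p27Kip1 inhibits cyclin E–CDK2 and restrains entry into S phase, while Skp2 is the substrate-recognition subunit of the SCF ubiquitin ligase that marks p27Kip1 for degradation. Lowering p27Kip1 releases the brake, so more glia divide enough to form spheres. Lowering Skp2 lets p27Kip1 accumulate, so fewer do.

Might hypoxia and prolonged culture account for the responses? They may well make the glia more willing to proliferate than they are in the retina. However, all three groups come from the same enriched preparations and receive the same medium and comparable virus, so that history cannot itself produce opposite shifts from the control. The question concerns these cultures, and the comparison holds for them.

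The explanation makes a testable prediction. If Skp2 knockdown acts through excess p27Kip1, it should have little effect when p27Kip1 is also depleted. If it acts independently, for example through other Skp2 substrates, it should still cut sphere numbers by about 60%, taking the p27Kip1-knockdown value from 160 to roughly 64. An intermediate count would suggest that p27Kip1 carries part of the effect or that some p27Kip1 remains. Because Skp2 controls protein stability, p27Kip1 must be followed by immunoblot, where it should rise after Skp2 knockdown even if its mRNA is unchanged.

The opposite effects are therefore best explained by Skp2 promoting proliferation through degradation of p27Kip1. The best test is a double knockdown, run beside both single knockdowns and the control with total virus matched and both proteins measured. Recovery from about 40 spheres to near 160, with Skp2 still depleted, would show that the effect of Skp2 loss depends on p27Kip1.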